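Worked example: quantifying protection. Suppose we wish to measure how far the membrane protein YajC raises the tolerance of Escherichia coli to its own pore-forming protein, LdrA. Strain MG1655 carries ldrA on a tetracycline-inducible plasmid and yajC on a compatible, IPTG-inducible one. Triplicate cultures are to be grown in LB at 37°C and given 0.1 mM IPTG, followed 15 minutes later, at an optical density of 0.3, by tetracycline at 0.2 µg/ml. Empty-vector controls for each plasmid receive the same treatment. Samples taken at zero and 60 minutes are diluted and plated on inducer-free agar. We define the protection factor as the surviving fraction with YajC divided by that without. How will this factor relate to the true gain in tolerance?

Each surviving fraction compares a culture with its own starting count, so differences in initial density cancel. Plating without inducer then asks how many cells can still form a colony after an hour of LdrA production. The ratio measures tolerance provided that both strains face a similar challenge.

We should therefore ask whether making YajC could weaken induction, so that the cells simply produce less LdrA. Tetracycline crosses the outer membrane mainly through porins and diffuses across the inner membrane without a dedicated transporter. To restrict its entry appreciably, YajC would have to change the envelope substantially. Yet it is a small, native inner membrane protein, induced at a moderate IPTG concentration only 15 minutes beforehand. That is roughly half a generation, so the existing porins remain in place while tetracycline enters and releases its repressor over the next few minutes.

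YajC could also compete for protein synthesis, but a burden heavy enough to cut LdrA production substantially should slow growth as well. The control carrying yajC and the empty ldrA vector would reveal that, and there is little reason to expect it from such a brief, moderate induction. Both strains also receive the same inducers, so the direct effects of IPTG and of this low tetracycline dose are shared.

Suppose, for illustration, that both cultures start at 1 × 10⁸ colony-forming units per ml and end at 2 × 10⁷ with YajC and 1 × 10⁶ without it. The surviving fractions are 0.2 and 0.01, giving a protection factor of 20. We would calculate this for each replicate and report the geometric mean and its spread.

The protection factor should therefore approximate the true gain in tolerance, expressed as the fold increase in survival after 60 minutes at this level of induction.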